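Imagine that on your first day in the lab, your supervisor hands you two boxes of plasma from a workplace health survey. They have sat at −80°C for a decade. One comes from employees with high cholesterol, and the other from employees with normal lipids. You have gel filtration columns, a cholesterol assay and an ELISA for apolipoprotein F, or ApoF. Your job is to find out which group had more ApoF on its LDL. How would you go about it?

Most of you would collect the LDL and assay that. You would find almost nothing in either box, because ApoF slips off LDL over years in the freezer. So keep assaying past albumin, and use size standards to find the freed protein, around 96 kilodaltons. Add the amount there to whatever remains on LDL, and compare those totals. Leave out the HDL-associated peak at 470 kilodaltons, which seems to stay put. We have only modest evidence for this reconstruction, so run some fresh plasma too. The extra peak should be missing.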